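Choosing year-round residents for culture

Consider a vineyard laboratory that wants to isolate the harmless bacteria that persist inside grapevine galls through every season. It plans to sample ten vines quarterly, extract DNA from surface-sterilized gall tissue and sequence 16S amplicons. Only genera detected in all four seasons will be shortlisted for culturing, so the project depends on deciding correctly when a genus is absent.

An absence means little unless enough bacterial reads were collected. Because 16S primers also amplify chloroplast and mitochondrial genes, a large library can contain few bacteria, and a permanent resident can appear seasonal.

The first task is therefore a trial sequencing of about three extracts and a blank, using 799F/1193R and gel excision of the bacterial band. This leaves olive almost free of host reads but tomato galls dominated by them, so grapevine must be measured directly.

Where the host share remains high, the first PCR should include blocking oligos for the organelles observed. These match the vine's rRNA genes exactly, match bacteria poorly and bear a 3′ C3 spacer that prevents extension. Their performance is not uniform between laboratories. Split extracts should show both enrichment over unblocked libraries and no repeated loss of taxa at equal bacterial depth.

Each sample then needs at least D/f reads, with D the bacterial depth at the rarefaction plateau and f the smallest bacterial fraction. Use one protocol all year, and score a genus as undetected only in samples that reach D.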